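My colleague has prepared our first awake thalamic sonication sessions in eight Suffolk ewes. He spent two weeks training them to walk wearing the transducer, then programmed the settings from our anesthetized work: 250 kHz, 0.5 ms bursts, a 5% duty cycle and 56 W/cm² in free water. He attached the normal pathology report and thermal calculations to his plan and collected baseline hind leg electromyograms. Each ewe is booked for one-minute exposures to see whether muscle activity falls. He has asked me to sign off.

The plan needs one major change, which is to replace the shared intensity with one established for each ewe while she is awake. His attachments address tissue damage. They cannot show that the animals will walk undisturbed, and most may respond with head shaking or sudden movement despite their training. The reason is unsettled, although sensation in the scalp is a candidate.

His output corresponds to an in situ pulse-average intensity of 56 × 0.26, or about 14.6 W/cm². At a 5% duty cycle, the temporal average is about 0.73 W/cm². That sounds modest, but it is enough to provoke reactions, and it does not describe exposure at the skin.

Before the booked sessions, he should sonicate each ewe for about ten seconds. If she reacts, he should turn the intensity down and repeat until she ignores it. He should expect many to need 25–40% of the programmed value, around 5 W/cm² in situ, and the odd animal to need nearer 10%. These estimates are provisional, which is another reason to check every ewe. A different restraint or beam path calls for a fresh check, and any later excitatory protocol needs a separate five-burst test.

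He should then document each final intensity and deliver the same level in off-target controls. Thalamic, off-target and no-ultrasound sessions should run in random order, with video used to discard unrelated movement.

Finally, he must establish that the lower exposure is effective. He should record both hind legs during steady walking, average the rectified signal over 30-second segments, and express each as a percentage change from baseline. Thalamic suppression is likely to be just a few percent on the opposite side, fading within about two minutes, with no change in step count. It should be absent in the controls. With these additions, I would sign off.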